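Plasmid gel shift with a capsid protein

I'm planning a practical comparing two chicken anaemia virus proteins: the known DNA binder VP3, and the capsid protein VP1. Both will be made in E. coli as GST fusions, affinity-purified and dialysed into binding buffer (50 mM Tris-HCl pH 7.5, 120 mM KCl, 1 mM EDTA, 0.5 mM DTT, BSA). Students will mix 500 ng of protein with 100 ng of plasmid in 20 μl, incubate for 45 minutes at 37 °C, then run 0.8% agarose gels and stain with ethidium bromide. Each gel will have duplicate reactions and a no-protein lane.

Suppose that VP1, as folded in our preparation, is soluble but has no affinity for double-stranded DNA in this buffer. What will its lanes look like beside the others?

A plasmid shifts when protein stays bound to it during electrophoresis, adding bulk and masking some of its charge. Soluble VP1 with no affinity for double-stranded DNA will move independently of the plasmid, and neither the GST tag nor the BSA binds DNA appreciably. Ethidium bromide will not reveal the free protein.

Could a trace of E. coli nuclease nick the plasmid during 45 minutes at 37 °C and mimic a shift? The likely contaminants need divalent metal ions, and your buffer has 1 mM EDTA with no added magnesium, so the plasmid should stay intact. At 100 ng per lane, its main band will be easy to see.

Both VP1 lanes will therefore look like the no-protein lane, with a strong, fast supercoiled band and any fainter, slower open-circular band in the same positions and at about the same intensities. The VP3 lanes should show retarded DNA, as slower bands, a smear or material near the wells, with less free plasmid, while the VP1 lanes show no shift.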